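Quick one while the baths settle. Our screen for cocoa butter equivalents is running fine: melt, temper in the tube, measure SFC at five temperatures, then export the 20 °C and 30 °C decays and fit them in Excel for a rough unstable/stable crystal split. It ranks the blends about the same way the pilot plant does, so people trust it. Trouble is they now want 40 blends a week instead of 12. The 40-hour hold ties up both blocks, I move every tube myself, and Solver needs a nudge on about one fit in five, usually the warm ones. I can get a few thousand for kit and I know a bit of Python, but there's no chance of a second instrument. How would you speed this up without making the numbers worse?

Move the 40-hour hold into a separate incubator and automate the fitting. Keep the tempering times as they are, since they underpin the agreement with the pilot plant.

1. Buy a cooled, fan-circulated incubator that holds your tempering temperature, usually 26 °C, to about ±0.2 °C. Add a logger, spare tubes and drilled aluminium racks. Cooling matters because heat-only units struggle so close to room temperature. A refrigerated circulating bath is a good alternative and settles faster.

2. Run two batches of 20 a week, for example Monday to Wednesday and Wednesday to Friday. Starting the hold at 4 pm finishes it at 8 am. Stagger racks so that each gets the same hold.

3. Move whole racks through the melting, chilling and holding steps, so you only handle single tubes at the magnet. Check a full rack with a thermocouple in a dummy tube, as a heavy load cools more slowly. Keep your present serial or parallel scheme, because switching changes the SFC values.

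4. Batch-fit the exports with lmfit or scipy.optimize.least_squares, starting with your Excel model. The warm fits probably stall because there is too little solid to define two components. Fix the decay shapes from good reference samples at each temperature and fit only non-negative amplitudes, which needs no starting guesses. Check that those shapes suit your range of blends. With one shape per phase, use the split only for ranking, since stable crystal signal that the shape misses can be counted as α, especially in partly melted fat. If you need better fractions, add a CPMG echo train and use scipy.optimize.nnls with α Gaussians restricted to 11 to 13 µs, damped sincs plus fast exponentials for pooled β/β′, and semisolid and liquid exponentials. That window is for cocoa butter, so check a few blends by diffraction.

5. Have the script save residual plots and flag poor fits. Below roughly 5 to 10% solids, report SFC alone, setting the exact cutoff from your replicates.

6. Before switching, refit your archived decays, then run six to eight blends, from good to poor, in duplicate by both routes. Look for the same ranking and SFC within your usual repeatability. Include a reference cocoa butter in every batch afterwards.

If measuring days are still too long, screen everything at 20 and 30 °C, plus 35 °C for waxiness, and run the full curve only on the shortlist. An autosampler is unlikely to fit your budget.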